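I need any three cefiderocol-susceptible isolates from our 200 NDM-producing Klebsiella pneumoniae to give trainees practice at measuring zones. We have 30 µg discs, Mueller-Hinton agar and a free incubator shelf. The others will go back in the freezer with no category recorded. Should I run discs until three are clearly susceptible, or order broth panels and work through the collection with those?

Use the discs. You would be sorting samples with a shortcut that can be biased in one direction, and such a bias does harm when someone relies on the results that it spoils. In these organisms, cefiderocol discs can make susceptible isolates look resistant, even below the area of technical uncertainty, probably in part because of the agar. That is why resistant or uncertain zones need iron-depleted microdilution before entering a report or antibiogram.

Your rejected isolates enter neither. You may well pass over many susceptible ones, but any three will do, and passing over one does not make those you keep less suitable. Run the standard disc test in batches, take the first three with susceptible zones outside the uncertainty area, and put the rest away without retesting.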